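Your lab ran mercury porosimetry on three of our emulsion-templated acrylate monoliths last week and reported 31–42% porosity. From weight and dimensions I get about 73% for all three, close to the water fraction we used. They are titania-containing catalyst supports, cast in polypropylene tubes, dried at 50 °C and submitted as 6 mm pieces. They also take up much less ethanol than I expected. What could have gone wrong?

Most likely, much of the porosity is closed or poorly connected. Your 73% counts all voids, whereas mercury measures only those it can reach, and the low ethanol uptake points the same way. I'd consider these causes in order:

1. The cell walls never opened. Titania can stabilize the films between droplets so well that connecting windows fail to form. Try gently adding 2 to 5 wt% Span 80, relative to monomer, after emulsification. If pores stay closed, use more, or add it diluted in monomer just before the last third of the water, which may give it fresh interface to reach. The best timing varies between systems, so compare ethanol uptake at equal dose. Reducing the titania or raising the water to 80 to 85% should also help.

2. A skin is blocking access. Polypropylene molds can leave a closed surface, which matters most if your pieces retained much of it. Trim off about 1 mm, or try another mold material.

3. The measurement missed or distorted some volume. Very large pores can fill before recording starts, and acrylates can compress under pressure. Ask us for the raw intrusion and extrusion curves, although neither effect explains the ethanol result.

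The quickest check is to weigh trimmed and untrimmed pieces before and after vacuum soaking in ethanol. Fully accessible pores would hold about 0.58 g per cubic centimeter of monolith, ignoring swelling. Improvement after trimming indicates skin, while low uptake in both indicates closed cells, which SEM of a fracture face can confirm.

For catalysis, judge the supports by accessible porosity, since sealed-in titania contributes little.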